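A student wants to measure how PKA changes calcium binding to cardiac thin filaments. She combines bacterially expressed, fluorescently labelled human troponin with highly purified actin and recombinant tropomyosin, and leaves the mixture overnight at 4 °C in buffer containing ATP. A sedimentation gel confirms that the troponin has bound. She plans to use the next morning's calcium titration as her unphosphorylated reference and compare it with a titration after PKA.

**Question 1. Can she treat the morning sample as unphosphorylated?**

Yes, she can. A cold night with ATP becomes a concern when troponin is exchanged into freshly skinned heart muscle. That tissue keeps some phosphorylated native troponin I, and it probably also keeps kinases that modify the incoming protein. An unphosphorylated baseline then calls for lambda phosphatase just before measurement. Her filaments are assembled from purified components, so they contain neither native troponin nor the tissue's kinases. ATP alone will not phosphorylate troponin I, and a phosphatase step would have nothing to remove.

**Question 2. How should she carry out the comparison?**

She should divide one batch of filaments into two portions with the same MgATP concentration. One receives PKA and the other receives an equal volume of the enzyme's storage buffer. Both are incubated for the same time at the same temperature. She then titrates each with calcium under identical buffer conditions, records fluorescence and fits a Hill curve to find the midpoint, pCa50. The effect is the PKA value minus the control value, with a negative difference indicating lower calcium sensitivity. Repeating this with independently assembled batches gives the uncertainty.

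**Question 3. What routine check supports her result?**

She should run both portions on a Phos-tag Western for troponin I beside the original recombinant stock, mainly to establish that PKA worked. Using the intensities of the bands with zero, one and two phosphates, she calculates mol Pi/mol as (1P + 2 × 2P)/(0P + 1P + 2P). The control should match the stock, and the PKA portion should approach two. If the latter falls short, she should extend the kinase incubation before taking the shift as the full response.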